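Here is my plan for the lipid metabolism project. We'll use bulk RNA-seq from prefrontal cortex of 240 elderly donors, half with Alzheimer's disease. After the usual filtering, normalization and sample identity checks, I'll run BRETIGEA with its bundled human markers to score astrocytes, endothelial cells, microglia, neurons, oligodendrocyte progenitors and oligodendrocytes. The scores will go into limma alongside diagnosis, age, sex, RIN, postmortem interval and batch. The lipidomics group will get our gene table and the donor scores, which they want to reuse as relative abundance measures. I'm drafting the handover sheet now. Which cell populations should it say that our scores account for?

Do six marker lists give me six measured populations? Not automatically. BRETIGEA summarizes the dominant shared variation in each list. It returns a score whether or not that variation comes from the named cells.

Could technical noise dominate? RIN, postmortem interval and batch are in the limma model, which helps protect the gene table, although the exported scores remain unadjusted. With 240 donors, six extra covariates are affordable. Disease activation can shift astrocyte and microglial markers, but those scores should still reflect the right lineages.

What else might the markers be reporting? They were chosen for enrichment in isolated cells. In bulk tissue, each gene's signal also depends on how much RNA each population contributes. Neurons, astrocytes and oligodendrocytes contribute plenty. Microglia and endothelial cells contribute less, but have very distinctive genes.

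What about oligodendrocyte progenitors? They are a small population, and many of their enriched genes are also expressed by neurons, astrocytes or oligodendrocytes. Modest expression in those abundant cells can swamp the progenitor signal. A few good markers such as PDGFRA won't necessarily steer a score built from dozens. I therefore suspect this score will largely follow other populations.

Does that matter? As a nuisance covariate, it probably does limited harm. As an abundance measure, it could lead the lipidomics group to credit progenitors for changes in myelin or neuronal lipids. I am fairly confident in the other five as rough proxies, and doubtful about this one.

I would write that the scores account approximately for astrocytes, endothelial cells, microglia, neurons and oligodendrocytes, as relative expression indices across donors. State that a progenitor score was included in the model but is not a validated measure of progenitor abundance, and leave it out of the scores offered for reuse.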